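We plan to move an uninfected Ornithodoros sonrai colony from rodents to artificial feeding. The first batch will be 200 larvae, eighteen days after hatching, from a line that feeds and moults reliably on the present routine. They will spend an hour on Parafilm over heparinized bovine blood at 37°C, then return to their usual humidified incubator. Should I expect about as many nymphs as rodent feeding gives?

Best answer: People will warn you about desiccation, but this line already develops well in that incubator.

I would look at the assumption that a minute animal able to feed on skin can also feed on a manufactured film. A substitute may supply warmth and food while offering a surface that very small mouthparts cannot use. If Parafilm is like that for your larvae, you will get far fewer nymphs, and may blame cattle blood that they never tasted.

I suspect this because O. tholozani larvae do not readily take a membrane meal. Small size is the likely explanation, though it is unproven. Surprisingly, they tolerate being put straight into blood overnight, and engorge in it. Neither observation gives me a yield for O. sonrai, so find out before committing all 200.

Offer a small group your membrane, and carry on with it if they feed well. On the same day, set up a few 1.5 mL tubes, each holding five larvae in 100 µL of heparinized bovine blood, and leave them overnight at 35°C. Your larvae are within the 14–32 days used for O. tholozani. In the morning, draw off the blood, wash three times with phosphate-buffered saline, dry on tissue, and separate the engorged larvae into individual ventilated tubes. Count deaths, meals and moults for both methods, and base your forecast on those.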